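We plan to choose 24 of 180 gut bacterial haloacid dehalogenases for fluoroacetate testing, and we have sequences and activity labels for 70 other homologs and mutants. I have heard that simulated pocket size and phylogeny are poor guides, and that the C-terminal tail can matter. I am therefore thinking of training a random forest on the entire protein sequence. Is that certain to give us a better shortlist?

No, although it deserves a trial. You heard correctly that neither clade nor halide-pocket size in substrate-free simulations separates defluorinators from nondefluorinators. In one gut homolog pair, transplanting the active site gives only dechlorination, while also exchanging the last 41 residues adds weak defluorination. Flexibility near the entrance could explain that, as could better folding or turnover. It justifies keeping the tails in your alignment, but your 70 labels may or may not teach a model anything that transfers.

Group those 70 into sequence clusters, with mutants beside their parents. Withhold entire clusters, train a 1,000-tree forest on the rest, and see whether it ranks the withheld enzymes better than their nearest assayed training homolog does. Then spend about 12 of your 24 slots on diverse high and low scorers, run alongside positive and negative controls.

If the forest wins and hits concentrate among its high scorers, let it choose the remaining slots. Otherwise use the homolog ranking if that predicts well, or choose for diversity if it does not.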